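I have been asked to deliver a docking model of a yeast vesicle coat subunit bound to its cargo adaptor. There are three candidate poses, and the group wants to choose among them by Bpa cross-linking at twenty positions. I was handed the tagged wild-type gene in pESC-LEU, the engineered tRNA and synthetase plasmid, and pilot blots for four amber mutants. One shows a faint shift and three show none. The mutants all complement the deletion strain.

If I penalize poses for those blank lanes, I am assuming that Bpa went in. Do I know that? Complementation does not prove it, since readthrough can also make working protein. And pESC-LEU has that leucine tRNA gene, starting 463 nucleotides ahead of the LEU2 start codon, which reportedly cuts Bpa incorporation sharply. I could reject the correct pose because of a marker fragment.

So the plasmid comes before the modeling. I need to remove the gene's HpaI–SfoI segment and close the blunt ends. My insert is already there, so I must check it for both sites too. If either enzyme cuts elsewhere, I will use inverse PCR and spare the LEU2 promoter. After sequencing the junction and confirming growth without leucine, I will derive all twenty mutants from that parent.

The evidence is only qualitative, so I will run the faint mutant on both backbones, with and without Bpa. Once a known contact gives a shift requiring Bpa and UV, I can collect restraints. Negatives will still get little weight, because Bpa reaches only about 3 angstroms.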